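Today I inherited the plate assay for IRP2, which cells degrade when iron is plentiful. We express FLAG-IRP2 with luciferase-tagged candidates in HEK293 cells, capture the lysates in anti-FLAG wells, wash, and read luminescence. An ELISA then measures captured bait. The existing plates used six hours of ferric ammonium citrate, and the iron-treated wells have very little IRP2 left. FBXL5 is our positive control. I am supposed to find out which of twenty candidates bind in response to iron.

Most people would reach for MG-132 and dose the whole plate. I would probably get more IRP2 and a brighter FBXL5 well, and then feel entitled to trust every dark well. But proteasome inhibition can weaken one interaction while making another look better. Reading light in place of bands changes nothing, since the complexes still form inside treated cells. Dosing the vehicle wells too would not bring back an iron response that the drug had suppressed.

So my first job is to find a shorter iron exposure that works without inhibitor. I will try 0, 30, 60, 120 and 240 minutes, measuring captured bait and partners. I want a point where binding has appeared and the ELISA is comfortably above background. IRP2 does not have to be fully preserved, and I can use more cells per well.

Next I will run each candidate with vehicle or iron, each with and without MG-132, on the same plate. The drug could help with some partners. If space runs out, though, the inhibited pair is what I drop.

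I will lyse cold in mild detergent with protease inhibitors and put iron-treated lysate in control IgG wells. My score will be luminescence minus that background, divided by captured IRP2. I will also read input luminescence to spot changes in candidate abundance, and confirm that iron raises the FBXL5 score without the drug.

Any negative tested only with MG-132 gets labeled "undetected in inhibited cells" until I have repeated it both ways together.

I do not know that IRP2 has this problem. The warning rests on scant evidence about UBIAD1 binding to HMG CoA reductase, with no established cause or frequency. Paired wells are a cheap way to find out. I will still use MG-132 when the question is whether IRP2 loss depends on the proteasome.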